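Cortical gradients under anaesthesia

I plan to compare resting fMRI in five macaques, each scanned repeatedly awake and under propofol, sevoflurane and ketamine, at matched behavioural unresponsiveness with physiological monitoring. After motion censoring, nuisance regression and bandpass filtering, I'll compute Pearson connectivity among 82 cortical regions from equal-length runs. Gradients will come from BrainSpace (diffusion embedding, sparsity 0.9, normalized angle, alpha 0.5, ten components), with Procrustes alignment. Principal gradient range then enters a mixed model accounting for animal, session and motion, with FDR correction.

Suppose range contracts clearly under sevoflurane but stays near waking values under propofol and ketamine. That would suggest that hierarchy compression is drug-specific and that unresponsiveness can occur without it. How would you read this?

Gradient range sits several steps away from neural activity, so it matters what each step preserves. Motion differs between waking and anaesthesia, but you censor and model it, and stillness alone would not single out sevoflurane. Procrustes alignment without rescaling preserves overall spread, although it can redistribute some between axes.

The thresholding matters more. With 82 regions, sparsity 0.9 keeps about eight connections per region. Normalized angle then compares the patterns of those survivors, ignoring their overall size. If propofol halved every correlation while preserving their order, you would obtain exactly the same gradient. Either propofol or ketamine could also abolish anticorrelations or reorganize weaker links between systems with little effect on range, because those connections were already discarded. Yet these are plausibly central to what you mean by hierarchy.

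The sevoflurane result has a related ambiguity. Its vascular effects and suppression of activity could weaken shared BOLD fluctuations until noise partly decides which eight connections survive. Scrambled neighbours make regions less distinctly clustered, which can contract the embedding. A graded loss of signal across drugs could therefore look like an effect unique to one. Matching unresponsiveness and monitoring systemic physiology do not match cortical signal quality.

I would read this as sevoflurane altering the pattern of strongest connections at these doses, with a real risk that both broader conclusions reflect the pipeline. Before claiming them, make two checks on the existing data. Recompute range at progressively lower sparsity, alongside unthresholded connectivity within and between networks, and compare split-half reliability of the retained connections across conditions. If propofol and ketamine still resemble waking, and the sevoflurane pattern is reliable, your interpretation becomes much stronger. I am sure about the metric's blind spot, but unsure how much of your contrast it would explain.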